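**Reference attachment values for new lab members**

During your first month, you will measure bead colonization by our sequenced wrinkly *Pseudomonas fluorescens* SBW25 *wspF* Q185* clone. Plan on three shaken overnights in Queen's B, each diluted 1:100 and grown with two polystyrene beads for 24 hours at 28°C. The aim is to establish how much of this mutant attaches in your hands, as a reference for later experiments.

A single total would credit smooth colonies to the wrinkly mutant. They can make up roughly a third of this clone's colonies, judging from bench observation with starting purity unmeasured.

1. Sonicate, dilute and plate each inoculum, because sequencing does not guarantee a pure culture.
2. Vortex one bead in phosphate-buffered saline for 2 minutes and plate dilutions on half-strength T-soy agar, because smooth cells also attach.
3. Report wrinkly and total colony-forming units at both stages so that mixing is visible, and enter wrinkly units per bead as your reference.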